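Abundant labelled carbon dioxide in a sediment sample looks like proof that microbes respired briskly during the experiment. Some may have formed afterwards. For unknown reasons, the mercury added to stop metabolism can fail, and cells keep feeding in the stored vial.

Crystals can mislead too. During weeks of growth in wet alcohol, a normally sturdy fluorinated group can become an acid, yielding a different compound. In both cases, chemistry continues through what the experimenter counts as idle time.

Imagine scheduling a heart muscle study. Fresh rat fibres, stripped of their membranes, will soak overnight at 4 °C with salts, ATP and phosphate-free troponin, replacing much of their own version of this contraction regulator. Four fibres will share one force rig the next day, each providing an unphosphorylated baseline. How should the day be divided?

The soak is this study's stored vial, and troponin its convertible ingredient. By morning, the troponin I subunit can average about 0.9 phosphates per molecule, probably because the fibre's own phosphate-adding enzymes keep working. A timetable allowing only for mounting and measuring would yield four baselines with misleadingly low calcium sensitivity.

Allow nearly two extra hours per fibre to remove phosphate after the soak. Wash out ATP and any EGTA, then apply lambda phosphatase (3,000 units/mL, with 1 mM manganese chloride) for an hour at room temperature, followed by three ten-minute washes in relaxing solution. Aim for under 0.1 phosphates per molecule, and stagger treatments so that each ends just before its recording.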